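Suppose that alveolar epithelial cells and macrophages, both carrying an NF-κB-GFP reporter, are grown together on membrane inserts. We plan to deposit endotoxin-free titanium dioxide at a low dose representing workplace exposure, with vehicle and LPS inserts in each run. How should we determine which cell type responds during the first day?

Bacterial contaminants masquerading as a particle effect are the familiar concern, but this powder is endotoxin-free. Less obvious is the gap in strength between control and treatment. An assay set up around a vigorous response may register nothing from a system that is capable but less easily driven. Cancer cells deprived of glutamine offer a loose parallel: for unknown reasons, they ignore the usual dose of the inhibitor CX-5461, though they can respond to more.

Here, the tempting method is to stain for GFP and trust any negative because LPS worked. That could wrongly clear both cell types. In reporter mice, lungs inflamed by carbon nanoparticles can be entirely unstained, probably from inadequate sensitivity, which is reason to suspect these cultures too.

Keep the realistic dose, and base the decision on qPCR of separated populations. Sample at 3, 6, 12 and 24 hours in at least four independent experiments, sorting by CD45. Measure several chemokine transcripts together with Nfkbia and Nfkbiz, comparing each population with its time-matched vehicle control. Reproducible induction of several targets identifies a responder even when GFP remains at background.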